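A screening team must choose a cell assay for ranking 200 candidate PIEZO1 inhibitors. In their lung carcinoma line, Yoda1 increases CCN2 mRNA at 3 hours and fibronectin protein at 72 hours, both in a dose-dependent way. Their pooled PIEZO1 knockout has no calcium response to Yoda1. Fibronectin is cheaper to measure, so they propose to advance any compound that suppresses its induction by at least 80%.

**1. What must they know before adopting that cutoff?**

They need to know how much of the fibronectin response requires PIEZO1. If half arose elsewhere, even a perfect selective inhibitor would fail. Removing the channel often abolishes Yoda1 effects as late as four days, but protein changes can partly survive when calcium responses are gone and early transcription is blunted. Laboratories disagree, so the team must check its own line. A dose response does not establish specificity.

**2. How should they find out?**

First, they should treat knockout and scrambled-guide cells in parallel, each with time-matched vehicle, in at least three independent experiments, and compare baselines.

Second, they should genotype the pool, keep passages low and verify calcium loss at every passage, up to the highest dose.

Third, they should check that unrelated stimuli work, such as ATP for calcium and TGF-β for fibronectin.

Fourth, they should measure both CCN2 and fibronectin across several doses.

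Fifth, and most importantly, they should calculate a separate retained fraction for each readout:

R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in control)

Complete dependence gives zero, and independence gives one. They should report uncertainty, because weak control responses make R unstable, and test the genotype-by-treatment interaction with experiment as a block.

Sixth, they should corroborate the result with siRNA and test the early response with an intracellular calcium chelator.

**3. Which assay should they choose?**

They should pick a readout and dose with a large control response and low R, then set the cutoff against the portion that knockout removes. Fibronectin may well qualify, since late readouts are not inherently off-target. Any remainder could reflect another Yoda1 target or functional cells in the pool, and validated null clones are needed to distinguish them. That remainder may not apply to other cells, other agonists or mechanical activation.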